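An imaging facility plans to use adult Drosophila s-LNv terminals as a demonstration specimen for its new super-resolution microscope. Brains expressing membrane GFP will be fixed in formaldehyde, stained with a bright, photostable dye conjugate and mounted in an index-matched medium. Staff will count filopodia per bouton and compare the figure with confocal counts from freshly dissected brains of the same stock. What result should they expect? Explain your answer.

Model answer. The comparison changes the specimen's preparation as well as the instrument, and the objects being counted are exceptionally slender. Better optics can reveal only what reaches the slide. When preparation removes fine features but leaves the overall form, the outcome is a sharp and persuasive picture of an incomplete object.

In this demonstration, the better microscope receives the processed specimen. Staff should expect crisp branches and boutons, but fewer filopodia than the ordinary confocal finds in fresh brains. They might blame the new instrument or, trusting its resolution, dismiss the confocal protrusions as noise. Both conclusions would be wrong.

The shortfall arises because living s-LNv boutons bear many thin filopodia that are lost on fixation, probably because such narrow membrane structures are poorly stabilised. This is an observed property of these terminals, and could not be deduced from thinness alone. Neither brighter staining nor super-resolution recovers them, and stronger fixation cannot be assumed to help.

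To compare the instruments on filopodia, staff should give both of them unfixed brains, provided the new one can image native fluorescence in saline. They should omit detergent and mounting medium, support the coverslip on spacers, and aim to finish within about 15 minutes of dissection. Reporter copy number and temperature should match, because both may influence remodelling. If the new microscope requires fixed material, they should demonstrate it on another structure and leave filopodial counts to live confocal imaging.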